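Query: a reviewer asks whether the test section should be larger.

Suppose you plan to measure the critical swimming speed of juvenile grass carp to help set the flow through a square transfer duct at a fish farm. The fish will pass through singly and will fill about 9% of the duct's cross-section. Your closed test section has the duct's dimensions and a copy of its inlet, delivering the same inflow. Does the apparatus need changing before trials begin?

The apparatus is suitable as it stands. The reviewer's concern applies when a speed measured in a tight section is taken to represent swimming in roomier water. Juvenile grass carp have a critical speed nearly a quarter lower when they fill 9% of a section than when they fill 2%, and the standard correction removes little of the difference.

Here, the section reproduces the size and inflow of the passage the fish must use. Whatever performance they lose in your apparatus, for whatever reason, is part of what you want to measure. A larger section would overstate what they can do inside the duct.

Proceed with an ordinary stepped test.

1. Select fish of the sizes the farm will transfer, and acclimate them to its operating temperature.
2. Leave the copied inlet in place. Do not add straighteners that the real duct lacks.
3. Calibrate water velocity against pump setting with the section empty, defining velocity the same way the farm will for its duct.
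4. Introduce one fish and let it settle in a gentle current.
5. Raise the velocity by a fixed increment at fixed intervals until the fish can no longer hold position. Apply the same fatigue criterion every time, then move the fish to a recovery tank.
6. Calculate critical speed as U + (t/T) × ΔU. Here U is the last completed velocity, t is the time endured at the final step, T is the step duration and ΔU is the increment.
7. Repeat with the remaining fish, and report the mean, spread and confidence interval as performance in this duct, stating the velocity definition.

Tell the reviewer that the section matches the duct in both size and inflow, and run the trials in it as planned.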